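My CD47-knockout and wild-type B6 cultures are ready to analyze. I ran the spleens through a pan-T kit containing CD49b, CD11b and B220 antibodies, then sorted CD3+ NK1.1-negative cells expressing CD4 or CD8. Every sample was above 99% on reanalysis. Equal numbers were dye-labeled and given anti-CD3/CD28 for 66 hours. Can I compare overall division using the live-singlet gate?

Yes, compare dye dilution in live singlets as planned, with each mouse as a replicate. That gate can mislead when the kit's product goes directly into culture. Immature NK cells lacking CD49b, CD11b and B220 then remain, and they are both more numerous and more proliferative in CD47 knockouts. Such cultures need CD3, CD4, CD8 and NK1.1 staining at isolation and readout.

Your sort selected T cells and excluded that population, as reanalysis confirmed in both genotypes. Equal counts therefore meant equal T-cell inputs, and no adjustment is needed.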